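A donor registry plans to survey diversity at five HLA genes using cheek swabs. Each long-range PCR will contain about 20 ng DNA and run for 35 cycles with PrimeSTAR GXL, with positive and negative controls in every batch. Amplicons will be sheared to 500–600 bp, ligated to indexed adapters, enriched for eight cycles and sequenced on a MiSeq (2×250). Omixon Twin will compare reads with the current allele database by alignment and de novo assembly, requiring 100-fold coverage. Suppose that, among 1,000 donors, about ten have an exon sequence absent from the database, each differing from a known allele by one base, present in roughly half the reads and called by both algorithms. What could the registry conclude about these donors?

The main thing to weigh is whether amplification could manufacture these variants. Twenty nanograms contains roughly 3,000 copies of each allele, so even a first-cycle error would occupy a tiny fraction of the product. Reaching half the reads would require amplification from only one or two intact templates. Swab DNA can be fragmented, but that degree of loss would usually cause poor yield or allele dropout. Errors during library enrichment or sequencing are similarly unlikely to reach 50% at one position with 100-fold coverage.

Misassigned reads from related genes or PCR chimeras also deserve thought, since both algorithms use the same data. However, these usually give minority signals or several linked differences. A balanced, isolated substitution recovered by de novo assembly fits a true heterozygous variant much better. Ten among roughly 10,000 gene copies is also plausible for such polymorphic genes.

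The registry can reasonably conclude that these donors, about 1% of those surveyed, very probably carry real, previously uncatalogued HLA alleles. Before submitting them for naming, confirm each from an independent PCR and establish which allele carries the change, using long reads where phase is ambiguous. I would expect nearly all to confirm. Any relevance to matching depends on each substitution's position and effect on the protein.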